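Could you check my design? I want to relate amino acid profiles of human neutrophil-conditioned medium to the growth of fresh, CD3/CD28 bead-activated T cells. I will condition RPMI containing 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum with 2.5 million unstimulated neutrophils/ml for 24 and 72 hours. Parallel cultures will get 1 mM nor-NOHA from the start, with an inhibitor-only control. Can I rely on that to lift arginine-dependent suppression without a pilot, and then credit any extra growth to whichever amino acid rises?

Yes, you can rely on the inhibitor in this system. Added at the start, nor-NOHA turns 72-hour suppression into proliferation above that in unconditioned medium. Expect your 24-hour supernatant to boost growth already, despite considerable arginase activity, and to gain nothing from the drug. Keep the inhibitor-only control, since the drug travels with the supernatant.

Crediting an amino acid takes more work. The stimulatory activity at 72 hours is smaller than 3 kDa, but nobody has identified it or shown that it is the one acting earlier. A nutrient absent from your medium is one possibility, and a rising concentration would only make it a candidate.

Split each supernatant between profiling and proliferation, with identically incubated cell-free medium as the reference. Analyze the times and inhibitor conditions separately, because in uninhibited 72-hour samples arginine loss hides the stimulation and could make a helpful compound look harmful.

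Go ahead with the paired cultures, choose candidates from the inhibited samples, and add each to unconditioned medium at its measured concentration to see whether it reproduces the boost.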